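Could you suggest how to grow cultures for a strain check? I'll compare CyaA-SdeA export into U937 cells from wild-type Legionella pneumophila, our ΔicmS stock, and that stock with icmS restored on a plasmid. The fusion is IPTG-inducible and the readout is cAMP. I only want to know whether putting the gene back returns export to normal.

A deletion can disable several interdependent functions, which misleads when you attribute the total to just one. Here, ΔicmS cells lose adaptor activity and, on entering stationary phase, also degrade the coupling protein DotL. That exaggerates an effector's need for the adaptor, so tests of that need use an earlier harvest.

Your mutant may well lose DotL, but you aren't dividing the defect among mechanisms. Both losses follow from the missing gene, and a working copy should repair both, whereas an unrelated secretion defect would remain.

Grow all three strains to the usual motile, post-exponential stage with comparable fusion levels. Apply equal numbers, measure cAMP after an hour, and see whether the complemented strain matches wild type.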